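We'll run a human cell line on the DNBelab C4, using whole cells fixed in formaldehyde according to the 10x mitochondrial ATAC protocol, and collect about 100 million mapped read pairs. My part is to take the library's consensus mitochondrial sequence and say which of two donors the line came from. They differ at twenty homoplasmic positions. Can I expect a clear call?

You are moving a crosslinking step onto chemistry it wasn't designed for, which can reduce how much DNA gets read. It may well do so here. On C4, formaldehyde gives a mitochondrial share of only a tenth to a fifth, against some three fifths with cold methanol, conceivably because bound protein impedes the polymerase.

That loss changes an answer when depth is scarce, as it is when genotyping individual cells. Your consensus pools the entire library. Even at 10%, you'd have ten million read pairs on a genome of about 16.6 kb, giving thousands-fold coverage after heavy duplicate removal. Nearly every read at each of the twenty sites should point to the same donor.

Expect a clear call, and go ahead with the fixation you have planned.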